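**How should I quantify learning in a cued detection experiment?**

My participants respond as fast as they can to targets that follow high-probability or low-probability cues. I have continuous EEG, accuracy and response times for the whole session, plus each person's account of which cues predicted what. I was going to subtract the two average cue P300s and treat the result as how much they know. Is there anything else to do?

**Best answer:** Compare the cues at equal response times (RTs), then compare fast and slow responses after the same cue. People who know the probabilities exploit them on only some trials, and the P300 enhancement appears to accompany those trials. Your subtraction could therefore make a cautious learner look ignorant.

1. Attach an RT to every cue followed by a correctly detected target. Keep early and late phases apart, and separate aware from unaware participants. The unaware group provides a control for general alertness.

2. Extract mean parieto-occipital P300 amplitude at roughly 300–600 ms. Also extract the central contingent negative variation, which marks preparation, at roughly 600–900 ms. Both windows must close before the target appears.

3. Within each person, give every low-probability trial an unused high-probability partner within 5 ms in RT, choosing the candidate nearest in time. Average the high-minus-low amplitudes. Repeat at 10 and 15 ms.

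4. Split each person's high-probability trials into RT thirds. Pair trials from the fastest and slowest thirds, and average the fast-minus-slow amplitudes.

5. Set both effects beside the unmatched difference, with confidence intervals that account for participant grouping. Explore other windows with cluster-based permutation tests.

If the matched effect disappears and the speed effect looks like the original, read the P300 as proactive cue use, and measure knowledge through reports or forced choice. If the matched effect persists at all tolerances, you have support for cue sensitivity beyond speed.

Matching needs overlapping RT distributions and favours people who ignore cues, so inspect the leftover RT imbalance and who supplies the pairs. If any pairs cross participants, rerun without them. Scarce low-probability targets can make individual scores unreliable.

The evidence is limited and differs between labs, so check the pattern in your data. A null result can hide a small knowledge signal, and sorting by RT cannot prove causation.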